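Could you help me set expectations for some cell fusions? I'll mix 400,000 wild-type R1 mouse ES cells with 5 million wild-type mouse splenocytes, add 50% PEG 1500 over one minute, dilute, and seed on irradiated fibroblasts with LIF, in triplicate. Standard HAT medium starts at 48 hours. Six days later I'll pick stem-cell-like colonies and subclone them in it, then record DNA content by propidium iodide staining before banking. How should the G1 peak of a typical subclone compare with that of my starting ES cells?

Expect the G1 peak of a typical subclone to sit at the same position as that of your starting ES cells, at about 2N. A true ES cell–splenocyte hybrid would be near 4N, but most of your colonies will be unfused R1 cells.

The question is whether either parent can get through selection alone. Splenocytes won't matter, since they attach poorly, wash away with medium changes and don't form ES-like colonies. The R1 cells will get through. HAT blocks de novo nucleotide synthesis and kills cells lacking HPRT or thymidine kinase, but wild-type R1 cells have both enzymes and grow using the hypoxanthine and thymidine supplied.

Fusion yields viable, reprogrammed hybrids only rarely, so even if just a tenth of your 400,000 ES cells survive PEG and replate, they should outnumber hybrids by roughly a hundredfold or more. The plates will probably be crowded well before picking day. Morphology won't reliably distinguish the hybrids, and subcloning in HAT won't enrich them. An occasional 4N clone could also come from two ES cells fusing.

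Use an HPRT-deficient ES line, such as E14TG2a, so that survival in HAT requires the splenocyte's Hprt gene. Alternatively, keep R1 and use splenocytes from a mouse with a resistance marker that is active in ES cells, selecting with that drug. Include an ES-only PEG control, which should die completely, and confirm near-4N content and markers from both parents before banking.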